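Neuroscientists might reasonably take it for granted that filtering recorded and simulated activity identically makes a fair contest. For the brain's position-coding grid cells, however, keeping the most active moments favours the recordings' geometric pattern, while random sampling favours simulations without oscillations. High activity probably means signal in one and noise in the other.

Antibody testing offers a counterpart. Pre-incubation on ice lets an antibody block human BAK, a cell-death protein, but leaves the slower-binding mouse version largely free. The antibody looks species-specific until that step is warmed. In either field, a difference credited to the samples depends on a condition they were made to share.

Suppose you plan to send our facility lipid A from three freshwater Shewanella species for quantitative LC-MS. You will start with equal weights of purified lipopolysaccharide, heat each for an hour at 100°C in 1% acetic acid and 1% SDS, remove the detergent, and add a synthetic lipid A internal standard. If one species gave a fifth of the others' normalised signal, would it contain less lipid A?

These samples have separate origins but one preparation, so whichever is least suited to it will be undercounted. The acid step could discriminate as the filter and the ice do, though by different means. We measure only liberated lipid A, and your standard cannot correct for material never released. Poor cleavage would therefore read as low content.

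Even within a species, one strain can need roughly fourfold more acid, SDS and time. Whether yours do needs testing before you interpret the signal. Please send a silver-stained gel of treated, untreated and tenfold-diluted untreated material, including a strain known to cleave. The treated ladder, or intact band for rough strains, should be weaker than the dilution. If it isn't, step both reagents up to 2% and then 4%, with hourly samples for four hours. Stronger conditions can degrade lipid A, so use the least that suffices. With every escalated sample, submit an independent preparation hydrolysed in 1 M acetic acid at 100°C for 1.5 to 4 hours, so that we can compare their spectra.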